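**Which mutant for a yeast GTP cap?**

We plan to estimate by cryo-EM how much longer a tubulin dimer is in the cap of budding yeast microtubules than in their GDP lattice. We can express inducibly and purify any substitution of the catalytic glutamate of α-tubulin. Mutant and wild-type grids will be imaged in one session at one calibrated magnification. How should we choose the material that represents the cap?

**Best answer**

Pixel size is the usual fear with so small a difference, but your shared calibration covers that.

Think instead about putting the same alteration into every unit of a repeating structure. A distortion too slight to matter in one molecule can probably build up when all its neighbours share it. Your substitution would sit at every junction between dimers along a protofilament, so you could report its effect as that of GTP.

In human α1B/βIII tubulin, even the mildest change, αE254Q, gives curved microtubules that grow and nucleate too fast. They expand by 0.8 Å, against 1.7 Å for the best mimic, a blend of 20% Q with 80% αE254N. For yeast, this is a suspicion to check.

Make the equivalent glutamine and asparagine mutants. At fixed total tubulin, measure seeded growth across 5–30% Q, alongside both pure mutants and recombinant yeast wild type. Look for a fraction that grows straight at wild-type speed, widening the range if necessary. Then compare nucleation, stiffness and protofilament number, which played no part in your choice. Take that composition to the microscope only if these also agree with wild type.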